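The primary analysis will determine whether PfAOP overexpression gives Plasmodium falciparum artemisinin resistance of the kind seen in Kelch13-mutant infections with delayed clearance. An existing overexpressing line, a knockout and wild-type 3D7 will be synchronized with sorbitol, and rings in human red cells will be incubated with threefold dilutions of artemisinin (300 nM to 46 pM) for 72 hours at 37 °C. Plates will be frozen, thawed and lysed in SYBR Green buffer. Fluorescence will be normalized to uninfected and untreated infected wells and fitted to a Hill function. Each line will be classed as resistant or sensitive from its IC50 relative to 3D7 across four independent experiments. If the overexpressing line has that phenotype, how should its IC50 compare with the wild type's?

The phenotype to be followed is the survival of some very young rings through a short, high pulse of drug. In patients, artemisinins are cleared within hours, so Kelch13-mutant rings that outlast the pulse can resume growth. Their protection is largely confined to that early stage, and the trophozoites they become remain susceptible.

In this assay, sorbitol leaves rings spanning roughly 0 to 18 hours, only some of which are in the most protected window. The drug is then never washed out. A ring that survives the first hours matures, digests more haemoglobin, activates more artemisinin and is killed at about the same concentration as wild type. The IC50 is therefore set mainly by the most sensitive stages. Drug decay in the well could restore the distinction only if exposure ended within a few hours, and artemisinin persists longer in culture than in the circulation.

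Any remaining survivors are then lost at the readout. Dormant or delayed rings contain about one genome each, as do recently killed rings, whereas untreated parasites have multiplied severalfold. After freezing and lysis, SYBR Green cannot tell which DNA came from a viable cell. A small surviving fraction disappears into the lower plateau and barely moves the fitted midpoint. Together these effects are enough to erase the distinction, which is why Kelch13 mutants typically have conventional IC50 values overlapping those of sensitive parasites.

The overexpressing line should thus have about the same IC50 as 3D7 even if it has the phenotype, and the planned analysis would wrongly class it as sensitive. The primary test should be a ring-stage survival assay: expose 0 to 3 hour rings to 700 nM dihydroartemisinin for six hours, wash, and count viable parasites 66 hours later against vehicle controls. Survival above about 1% and clearly above 3D7, with a Kelch13 mutant as positive control, would indicate this kind of resistance.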